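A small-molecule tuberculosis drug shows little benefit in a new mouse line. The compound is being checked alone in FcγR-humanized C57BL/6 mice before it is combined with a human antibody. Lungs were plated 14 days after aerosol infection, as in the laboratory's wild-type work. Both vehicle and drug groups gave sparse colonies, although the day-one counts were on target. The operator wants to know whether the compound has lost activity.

**Likely cause.** The harvest may be too early for this line. Despite their background, these mice can hold fewer lung bacteria than wild-type animals at two weeks without any treatment, then reach similar levels by four. When vehicle counts approach the detection limit, even an active drug has little room to show an effect.

**Check.** Infect untreated humanized and wild-type mice in one aerosol run. Plate lungs from seven or eight per strain at each of weeks two, three and four. Select the earliest time at which humanized counts approach wild-type counts and comfortably clear the detection limit.

**Remedy.** Repeat the drug test at that time, or at about day 21 if a time course is unaffordable. For the later combination, give the antibody one day before infection and ten days afterward. Anti-human responses generally take four to five weeks, so they do not force an earlier finish.

**Caution.** The early gap is unexplained and may vary between colonies. The three-week default comes from antibody work and needs confirming for drugs.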